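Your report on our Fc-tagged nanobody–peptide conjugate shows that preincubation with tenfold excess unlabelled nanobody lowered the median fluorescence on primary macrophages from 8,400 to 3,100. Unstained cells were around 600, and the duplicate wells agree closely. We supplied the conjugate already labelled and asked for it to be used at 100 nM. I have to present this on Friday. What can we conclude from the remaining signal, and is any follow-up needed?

You can conclude that about two thirds of the binding is blocked by the nanobody, which supports target-specific binding. After subtracting unstained background, the signal falls from 7,800 to 2,500, a 68% reduction. The remaining 32% isn't necessarily nonspecific, and this experiment can't distinguish between three explanations.

- Incomplete competition is my best bet, assuming the competitor was monovalent. The Fc tag normally makes the conjugate bivalent, so it can hold on much more tightly, and a tenfold excess is modest. Titrating competitor up to a hundredfold excess, kept present during staining, should lower the signal further.
- Fc receptor binding is also quite plausible on macrophages, unless the Fc is silenced. Free nanobody wouldn't prevent it, but a suitable Fc block or excess IgG should reduce it.
- The dye or peptide may stick to cells, or be taken up if staining was warm. Using less conjugate and spinning out aggregates should help. Staining at 4 °C limits uptake, but a coupled minimal T-cell epitope can occasionally bind cells itself even on ice. Whether yours does so on macrophages would need testing.

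One follow-up plate is worthwhile, although you don't need it to present this result. I'd test the conjugate at 10 and 100 nM with no competitor, tenfold and a hundredfold molar excess, each with and without Fc block, and include a viability dye. If your peptide is a minimal epitope, add wells given 15 µM free unlabelled peptide 15 minutes before the conjugate, alone and with the other blockers. Whichever treatment removes the residual signal identifies its likely source. If it survives them all, compare an irrelevant nanobody carrying the same Fc, peptide and dye, or use target-negative cells. The close duplicates show good technical precision, but repeat with two more donors or animals before treating 68% as a general figure.

For Friday, show all three fluorescence values with the individual wells, and say: "A tenfold excess of unlabelled nanobody reduced background-subtracted binding by 68%, supporting target-specific recognition. The remainder may reflect incomplete competition, Fc receptor binding or binding through the peptide or dye, which one follow-up experiment should help distinguish."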